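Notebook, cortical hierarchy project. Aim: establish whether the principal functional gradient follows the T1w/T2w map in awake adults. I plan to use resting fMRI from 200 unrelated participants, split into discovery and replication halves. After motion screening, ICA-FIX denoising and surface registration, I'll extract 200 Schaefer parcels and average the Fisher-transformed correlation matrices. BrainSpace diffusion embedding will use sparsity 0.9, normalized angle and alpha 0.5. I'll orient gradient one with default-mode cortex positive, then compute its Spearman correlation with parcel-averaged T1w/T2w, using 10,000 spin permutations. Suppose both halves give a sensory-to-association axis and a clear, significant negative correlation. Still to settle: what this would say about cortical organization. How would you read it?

Two smooth cortical maps can correlate simply because neighbouring parcels resemble each other, so that is the first explanation I would consider. The spin permutations address it by preserving spatial structure while breaking alignment. They are imperfect around the medial wall and where spherical projection distorts distances, but that matters most for marginal effects, and this one is clear.

The sign of a diffusion gradient is arbitrary, and components can swap order. Here the sign is fixed by default-mode cortex without reference to T1w/T2w, and both halves put a sensory-to-association axis first. Since T1w/T2w is high in primary sensory and motor areas and lower in association cortex, a negative correlation is the expected direction. The embedding settings are conventional, and 200 parcels are enough for such a broad pattern.

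Could a shared artefact connect the maps? Motion is handled by screening and ICA-FIX. Functional signal dropout and residual transmit-field bias in T1w/T2w both vary across cortex and would recur in each half, so they could affect the size of the correlation. However, they arise differently and are unlikely to jointly produce an axis that groups widely separated sensory areas against distributed association regions.

Then there is the scope of the claim. T1w/T2w is sensitive to myelin without measuring it exclusively, and correspondence between group averages establishes neither causation nor the strength of coupling in any one person. The stated aim, whether one map follows the other, needs none of those stronger claims.

I would go ahead as planned and read the result as evidence that, at group level in awake adults, functional connectivity and myelin-sensitive microstructure share a broad sensory-to-association organization, consistent with a cortical hierarchy. I am fairly confident in that reading and think the risk of a spurious correspondence is low.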